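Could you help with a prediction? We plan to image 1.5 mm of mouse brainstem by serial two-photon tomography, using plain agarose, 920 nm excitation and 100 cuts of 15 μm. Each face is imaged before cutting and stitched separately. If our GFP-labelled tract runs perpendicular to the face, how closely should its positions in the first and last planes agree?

You are comparing the ends of a long series with nothing to tie them together. In any such series, a slight bias at each step can grow large while adjacent steps still match well.

Your neighbouring planes may agree within 20 μm, yet the ends can lie a few hundred microns apart, chiefly along one axis, probably owing to the blade's one-way stroke. A 200 μm shift would give your perpendicular tract a convincing slope of nearly 8°. The evidence on size comes from one instrument, so you need your own measurement.

Surround the tissue with 90 μm fluorescent agarose beads, a few hundred per plane. A sphere cannot lean, so movement of its centre between sections reveals displacement. Keep beads seen in at least two physical sections, and fit all plane offsets at once, giving uncertain centres less weight. Subtract those offsets, and only then compare the two ends of your tract.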